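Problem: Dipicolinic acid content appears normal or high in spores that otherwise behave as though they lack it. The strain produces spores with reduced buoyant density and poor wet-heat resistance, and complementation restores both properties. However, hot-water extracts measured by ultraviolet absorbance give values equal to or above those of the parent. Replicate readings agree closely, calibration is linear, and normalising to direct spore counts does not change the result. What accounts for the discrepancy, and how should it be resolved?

The spores most likely do lack DPA, and the assay is measuring something else. Absorbance near 270 nm also comes from nucleic acids, nucleotides and proteins, and a mutant's background can be high enough, even before heating, to hide a near-complete loss of DPA. Close replicates, linear standards and normalisation cannot reveal that lack of specificity.

The possibilities, likeliest first, are these:

- Other material from the spores or adhering debris absorbs in the extract. Scan from 230 to 320 nm with excess calcium. Calcium DPA has peaks near 270 and 278 nm, whereas nucleic acids give a broad peak near 260 nm.
- DPA is present but outside the core, through leakage or carryover in a poorly washed preparation. Wash thoroughly, purify on a density gradient adjusted for the lighter spores, and assay the washes too.
- DPA is truly normal, but the core is too wet. Cortex defects, as in dacB or spmAB mutants, can lower heat resistance this way.

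To resolve it, reassay about three preparations each of parent, mutant and complemented strain, since background varies between preparations. Split each, boil half and hold half at 37°C for an hour, then compare the supernatants. High unboiled absorbance that barely rises on boiling suggests background or leaked DPA. Distinguish these by terbium fluorescence on both halves in phosphate-free buffer, spiking each extract with DPA to check recovery. If recovery is good, trust terbium. HPLC is the fallback if results are ambiguous.

If DPA is low, sporulate with about 100 µg/mL added DPA. Rescue suggests a synthesis defect (spoVF), and failure suggests impaired uptake (spoVV or spoVA) or retention. If DPA is normal, measure core water content and examine the cortex.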